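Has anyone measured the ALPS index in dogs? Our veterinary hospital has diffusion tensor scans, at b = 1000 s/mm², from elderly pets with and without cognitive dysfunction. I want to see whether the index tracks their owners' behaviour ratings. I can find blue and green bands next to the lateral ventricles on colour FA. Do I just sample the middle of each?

The middle may look perfect and still contain axons running from side to side. They add to Dxx without taking over the colour or noticeably changing FA. Since ALPS is (Dxx,proj + Dxx,assoc)/(Dyy,proj + Dzz,assoc), they push it upwards.

Once you have checked that the dog's tracts match the axes in that formula, divide your second eigenvalue image by your third. Use this λ2/λ3 image to blank colour FA voxels above roughly 1.8. With the ratings concealed, sample both bands in each hemisphere, shifting any region that includes a blank voxel or lesion. Human regions are 2 × 2 voxels at 2 mm, but yours must fit narrower tracts.

Treat 1.8 as a starting point borrowed from limited human evidence. See whether it blanks recognised canine crossings and leaves single-direction tracts visible, then hold it constant.

Publish an independent conventional placement alongside. Screened values should be lower, partly because the screening ratio resembles the index. Crossings under about 50° will slip through, and neither number establishes how well a dog's brain clears waste.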